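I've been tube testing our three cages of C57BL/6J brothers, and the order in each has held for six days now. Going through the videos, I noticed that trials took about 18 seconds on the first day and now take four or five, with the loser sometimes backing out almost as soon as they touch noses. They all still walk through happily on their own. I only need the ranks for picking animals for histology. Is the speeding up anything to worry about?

No, that's normal. Trials usually shorten as the mice learn the task and the loser learns to yield to a familiar cagemate. With six days of the same order and everyone still walking through alone, you have stable ranks and no sign of tube aversion.

A common criterion is four consecutive days of the same order, so you can stop and pick your animals. If collection is more than a week or so away, keep the cage groups intact and confirm with one round robin a few days beforehand. If you're staining for c-Fos or another activity marker at baseline, leave a couple of days after the last test and collect cagemates together, since removing one can unsettle the rest.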